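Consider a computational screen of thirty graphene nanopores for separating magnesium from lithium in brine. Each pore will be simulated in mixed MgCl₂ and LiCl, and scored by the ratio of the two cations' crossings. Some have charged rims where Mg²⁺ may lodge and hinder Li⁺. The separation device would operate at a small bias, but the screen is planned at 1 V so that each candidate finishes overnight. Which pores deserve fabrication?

Test candidates at 100 mV or less as well as at 1 V, running long enough to put confidence intervals on both ratios. Strong driving can erase a preference: simulated CaV1 channels go from tens of Ca²⁺ per Na⁺ at 100 mV to about parity at 200 mV. If this reflects the field overcoming divalent block, graphene pores with charged rims may be vulnerable too, at thresholds of their own. Retain the overnight setting only where the ratios agree within narrow intervals, and otherwise choose pores for fabrication from the longer, low-voltage runs.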